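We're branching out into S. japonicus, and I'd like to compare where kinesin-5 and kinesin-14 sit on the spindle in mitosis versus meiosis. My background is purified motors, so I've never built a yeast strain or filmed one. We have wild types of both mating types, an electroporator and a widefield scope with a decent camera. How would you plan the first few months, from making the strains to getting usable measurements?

I'd tag each motor at its native locus with mNeonGreen, add a red pole marker, and measure position along the pole-to-pole axis.

- In month one, find the cut7, pkl1 and klp2 orthologues in JaponicusDB, and practise mating and filming wild types. Build C-terminal tagging cassettes with a flexible linker, kanMX or natMX, and 500 to 1,000 bp homology arms. Request pole and tubulin marker strains from NBRP Yeast or a japonicus lab.
- In month two, electroporate using a japonicus protocol, such as Aoki and Niki's, because pombe methods transfer poorly. Allow overnight recovery before selection, check both junctions by PCR, and cross in the marker. Compare growth and spore viability with wild type, and try an N-terminal tag if either suffers.
- In months three and four, film both divisions on 2% agarose pads at the same temperature, around 30°C, using freshly mated cells on nitrogen-poor medium for meiosis. Start with 0.5 µm steps, 100 ms exposures and one stack per minute.

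Extract background-subtracted line profiles in Fiji, aiming for 30 spindles per division type across three days. Compare at matched spindle phases, keeping meiosis I and II separate.

In pombe, motor tags can disturb meiosis I despite normal growth and spore counts. Japonicus may differ, so use red tubulin to compare spindle length, timing, collapses and protrusions with and without each tag, in both divisions on the same medium. Measure only in unaffected phases.

Film untagged cells to measure autofluorescence. Also, the japonicus nuclear envelope ruptures in mitotic anaphase, so a sudden loss of nuclear signal may simply be free motor escaping.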